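**Isoform assays in a new species**

An embryologist seeing neurofilament-M in early chick retina would naturally call the stained cells ganglion cells. At that stage, however, other young neurons also make it for a while, so the count comes out high. Changing stage or setting can change who carries a marker.

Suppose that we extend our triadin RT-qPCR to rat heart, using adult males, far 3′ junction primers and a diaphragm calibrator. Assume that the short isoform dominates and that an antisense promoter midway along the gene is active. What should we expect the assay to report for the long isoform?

An identifier is again entering unsurveyed territory, where other carriers would raise the total. The distal exons are our stain, and the other neurons may have an RNA equivalent. In mouse heart, the antisense promoter also drives a sense transcript that splices an unannotated first exon onto those exons. Suspect an overestimate in rat too, although that needs testing.

1. Locate the promoter, and inspect stranded RNA-seq for sense coverage resuming beside it.
2. Put the forward primer upstream of it, and amplify across a splice junction absent from the short isoform.
3. For both assays, calculate Q = E^(Cq of calibrator − Cq of sample), where E is the amplification factor per cycle.
4. If distal Q is far higher, confirm internal initiation by 5′ RACE and report the upstream result.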